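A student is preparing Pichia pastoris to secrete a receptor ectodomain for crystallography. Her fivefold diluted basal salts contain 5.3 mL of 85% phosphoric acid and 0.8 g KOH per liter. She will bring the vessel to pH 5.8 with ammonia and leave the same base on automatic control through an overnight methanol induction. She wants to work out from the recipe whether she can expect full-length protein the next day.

Add about 5 g/L ammonium chloride before titrating and inoculating. The reason follows from charge balance. Her 78 mM phosphoric acid takes about 86 mM base. KOH supplies 14, leaving ammonia to supply roughly 70, against 350 at full strength. Later additions track acidity, with no assurance of replenishing nitrogen. The supplement contributes nearly 100 mM more. Without it, sudden proteolysis can leave no ectodomain by morning, when nothing can restore it. Nitrogen starvation is only the suspected trigger, so she should compare ammonium readings with reducing gels throughout the first run.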